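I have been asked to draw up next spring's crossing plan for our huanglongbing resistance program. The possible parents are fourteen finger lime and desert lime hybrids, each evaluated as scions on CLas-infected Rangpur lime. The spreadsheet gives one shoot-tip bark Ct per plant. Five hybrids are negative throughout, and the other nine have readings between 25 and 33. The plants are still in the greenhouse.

Before pairing parents, I need trustworthy resistance calls. Those scions share phloem with infected roots, so their bark may simply hold imported bacteria, alive or dead. Even a tip reading as strong as sweet orange's can accompany negative leaves and budwood that transmits nothing. Dropping nine hybrids now could cost us good parents.

I'll keep all fourteen provisionally and request repeated leaf tests, budwood grafts onto healthy sweet orange, and finally a cutback with regrowth tested after 30 days. Hybrids that stay negative while susceptible controls turn positive will become our parents.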